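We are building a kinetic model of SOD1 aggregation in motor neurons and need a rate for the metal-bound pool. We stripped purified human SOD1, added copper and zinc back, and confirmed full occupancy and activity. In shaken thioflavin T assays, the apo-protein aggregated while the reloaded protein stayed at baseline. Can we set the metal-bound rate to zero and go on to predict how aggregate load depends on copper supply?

Your copper was added to protein with free cysteines. Copper can oxidize these irreversibly while occupancy and activity look normal. Thus, observed inhibition combines metal binding with any modification, and one comparison cannot separate two unknowns.

To isolate binding, compare maleimide-PEG thiol labeling in apo, reloaded and never-stripped protein. Then assay all three where never-stripped SOD1 aggregates (pH 3, 1 M guanidine, 37 °C, shaken with a Teflon bead), alongside reloaded protein stripped again. Credit binding if thiols survive and aggregation returns. Otherwise, fit never-stripped protein under your model's conditions, reporting its occupancy. Zero is not yet justified.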